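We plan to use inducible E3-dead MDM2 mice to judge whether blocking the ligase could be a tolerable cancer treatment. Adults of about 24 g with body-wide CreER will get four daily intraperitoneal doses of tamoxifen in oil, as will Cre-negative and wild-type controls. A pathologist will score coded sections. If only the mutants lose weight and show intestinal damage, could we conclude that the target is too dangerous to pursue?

Consider what those mutants would have experienced: the loss of a restraint on a stress response, together with a procedure that may set that response off. Healthy controls show that the procedure alone is tolerable. They can't show what losing the restraint does alone, because every animal that loses it also undergoes the procedure.

For you, the restraint is MDM2's degradation of p53, and the provocation is probably the oil bolus in the abdomen. Damage requiring both would look just like toxicity from inhibiting the target, and you might drop a useful treatment idea because of it.

So that conclusion wouldn't follow. In this line, intraperitoneal induction can cause severe gut injury, whereas equal subcutaneous doses can leave the gut essentially normal with similar recombination. The evidence is modest, so run an approved subcutaneous pilot, with 3 mg on day 1 and 2 mg on days 2–4. Weigh daily, examine tissues at days 5 and 10, and verify both switching and p53 accumulation. Since your question is safety, measure plasma lipase, ALT and AST too, as normal weight can hide pancreatic or liver injury. If mutants do sicken around induction, compare routes at matched dose and recombination before blaming the target.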